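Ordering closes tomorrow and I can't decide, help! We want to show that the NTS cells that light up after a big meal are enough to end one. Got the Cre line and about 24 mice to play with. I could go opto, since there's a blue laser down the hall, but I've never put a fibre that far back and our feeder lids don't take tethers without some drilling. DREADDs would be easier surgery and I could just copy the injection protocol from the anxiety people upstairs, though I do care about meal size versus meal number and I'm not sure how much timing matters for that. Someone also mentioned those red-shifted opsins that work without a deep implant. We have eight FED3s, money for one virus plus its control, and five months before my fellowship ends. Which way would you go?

Go with DREADDs. Meal size and number come straight from FED3 timestamps, and five months is tight for learning brainstem implants.

- Order AAV8-hSyn-DIO-hM3Dq-mCherry and its matching mCherry control, with twelve mice each.
- Get NTS-specific surgical help. Practise with dye, inject about 50 to 100 nl per side and allow three weeks for expression.
- Borrow the neighbours' routine, but titrate the dose. Driving NTS cells hard can cause a torpor-like state that mimics satiation, which mCherry controls can't exclude. Thresholds probably vary, so pilot saline against 0.03, 0.1, 0.3 and 1 mg/kg CNO. Take the lowest dose that reduces intake without lowering body temperature at two hours or, if you can borrow a calorimeter, energy expenditure.
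- Run three balanced batches of eight, with several days of FED3 training. Cross over saline and that dose, given 30 minutes before dark, at least three days apart.
- Analyse the first four hours, defining meals beforehand, for example by a five minute gap. Smaller meals with normal latency and no fall in number suggest satiation.

Finish with a conditioned taste avoidance test, since NTS activation can cause malaise even at normal body temperature, then check placement and Fos. That should take about four months.

Opto is better if you must show that firing mid-meal stops eating within seconds, which DREADDs can't establish. Red-shifted opsins such as ChRmine avoid the deep fibre, but need another light source and usually still a tether, so I'd leave them for the follow-up.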